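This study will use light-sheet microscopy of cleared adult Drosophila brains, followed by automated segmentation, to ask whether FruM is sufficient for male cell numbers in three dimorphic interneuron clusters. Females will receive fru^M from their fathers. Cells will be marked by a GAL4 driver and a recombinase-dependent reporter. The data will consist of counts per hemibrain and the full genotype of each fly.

Animals will be grouped by both fru alleles, and fru^M carriers will never be pooled. In Tk-GAL4 neurons, fru^M/fru^4-40 females reach the male count while fru^M/+ females do not, for unknown reasons. Whether our clusters share this behavior is open, so relying on fru^M/+ alone could understate sufficiency.

Both female genotypes will therefore be compared with males, cluster by cluster. Females lacking fru^M will set the baseline. Males of the genotypes +/+, +/fru^4-40 and fru^M/fru^4-40 will reveal effects of the alleles themselves.

All groups will share the same labeling tools, with Otd-nls:FLPo as the recombinase once we confirm that it covers our clusters. We exclude fru^FLP because it alters the locus and behaves as a hypomorph, on evidence limited to male Tk-GAL4 counts. Segmented cells will be identified by position and projections.

If both female genotypes match males, we will accept fru^M/+ for cell number. If both fall short, we will call neither fully transformed and examine labeling and dependence on doublesex, which remains female in both. If only fru^M/+ falls short, we will judge sufficiency from fru^M/fru^4-40.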